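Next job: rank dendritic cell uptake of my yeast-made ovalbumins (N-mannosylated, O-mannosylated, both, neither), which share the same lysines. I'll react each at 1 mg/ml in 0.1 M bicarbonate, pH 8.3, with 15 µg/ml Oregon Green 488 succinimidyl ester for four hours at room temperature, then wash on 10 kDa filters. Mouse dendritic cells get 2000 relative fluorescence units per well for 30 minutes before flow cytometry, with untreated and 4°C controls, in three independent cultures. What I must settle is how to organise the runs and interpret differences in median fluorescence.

Let's follow the dye from tube to cell. We have roughly 22 µM ovalbumin and 30 µM ester, so after some hydrolysis we expect around one dye per protein or fewer. That is too little for much self-quenching or alteration of the protein, and the ester targets amines, leaving the mannoses available to receptors.

Could the glycans change labelling enough to distort our ranking? They might shield a few lysines, but all variants share about twenty, and dye is limiting, so differences should be modest. Dosing by fluorescence also compensates: a dimmer preparation supplies more molecules, each giving less signal. Below receptor saturation those effects cancel, and we measure the fraction of offered material taken up. At saturation, a 20% labelling difference could produce about a 20% signal difference. That could swap close neighbours, but would not explain a severalfold effect.

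Next, hydrolysed dye passes through the 10 kDa filter while protein stays behind. Any remaining free dye would count towards our dose, so we wash until the filtrate reads at background. Protein lost on the membrane only costs yield, since we set the dose afterwards.

Inside the cell, acidification could dim the label. However, Oregon Green has a pKa near 4.7, so it stays largely fluorescent in endosomes, and 30 minutes allows limited time for lysosomal digestion and dye escape. Large differences from routing alone are unlikely.

We can go ahead, running all four variants side by side in each culture with the same cell density, volume and cytometer settings. We gate live single dendritic cells, use untreated cells for autofluorescence, and subtract each variant's 4°C median from its 37°C median. We then compare ratios to the unmannosylated protein within each culture, recording dye per protein to help judge near ties. Consistently higher corrected fluorescence means greater uptake at this dose.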